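Harvesting a dome of matrix gel is meant to collect the organoids grown in a well. Cells from the adrenal tumour pheochromocytoma, however, migrate and form organoids beyond the gel, so the harvest understates the yield.

Similarly, mouse intestine cultured overnight drops its villi, the lining's tiny projections, into the medium. Extracting only the remaining tissue can miss their gene response entirely. In both cases, the interesting material has left the portion collected.

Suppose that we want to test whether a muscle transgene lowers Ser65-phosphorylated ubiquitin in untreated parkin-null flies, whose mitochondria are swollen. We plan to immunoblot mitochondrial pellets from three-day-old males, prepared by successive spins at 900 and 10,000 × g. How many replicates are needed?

Replication cannot restore material that every preparation excludes. The pellet corresponds to the dome or gut wall, while the marked, damaged mitochondria probably separate elsewhere. The mutant baseline will already look nearly normal, leaving an effective transgene little signal to lower.

Change to whole-animal detergent lysate before choosing a sample size. For each independent replicate, bead-beat 5–20 flies in 180 µL of cold RIPA buffer with protease and phosphatase inhibitors. Rest on ice for ten minutes, clear twice at 21,000 × g, and blot 30 µg. Calculate the replicate number from the variation among pilot lysates and the smallest reduction worth detecting.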